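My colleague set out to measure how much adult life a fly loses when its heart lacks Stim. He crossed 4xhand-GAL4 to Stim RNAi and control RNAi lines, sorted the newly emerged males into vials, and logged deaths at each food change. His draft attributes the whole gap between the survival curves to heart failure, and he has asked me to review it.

Repeat the experiment with both wings removed from every fly, controls included, on the day it ecloses. This knockdown damages wings too, probably through hand expression in the wing hearts, and ragged wings may trap flies in food. Your normal-winged controls cannot account for that, so the gap may be exaggerated about 2.5-fold. Match the anesthesia, then report the clipped control median minus the clipped knockdown median. Confirm it with tinC-GAL4, which leaves wings healthy. Because that factor is tentative, keep unclipped groups alongside to see how much your own gap shrinks.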